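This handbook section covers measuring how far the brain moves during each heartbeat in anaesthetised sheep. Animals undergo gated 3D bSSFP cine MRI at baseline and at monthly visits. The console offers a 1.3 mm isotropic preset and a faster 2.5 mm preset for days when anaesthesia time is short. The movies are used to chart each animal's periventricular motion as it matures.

1. Select 1.3 mm at every visit. Phase-based optical flow reads motion from intensity, so larger voxels blending fluid with tissue may add apparent movement instead of averaging it away.
2. Fix the matrix and physical smoothing, since both affect estimates. Doing so does not make the fast preset equivalent.
3. Flag increases measured at 2.5 mm, because voxels beyond approximately 1.8 mm can overstate displacement.
4. Image one sheep twice per preset before combining presets, and compare their disagreement with repeatability. The threshold rests on limited human evidence, and no conversion factor is established.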